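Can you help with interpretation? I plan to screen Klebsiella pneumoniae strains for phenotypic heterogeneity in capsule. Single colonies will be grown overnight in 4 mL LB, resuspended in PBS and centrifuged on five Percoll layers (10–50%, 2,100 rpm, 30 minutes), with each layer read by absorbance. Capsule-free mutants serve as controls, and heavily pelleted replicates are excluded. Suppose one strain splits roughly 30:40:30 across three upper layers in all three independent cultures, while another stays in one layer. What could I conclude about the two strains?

Your readout measures how much turbid material ends up at each density, and capsule makes cells more buoyant. A uniform population should collect at one interface, or perhaps two if its density lies near that of a step. Substantial shares in three layers are harder to explain that way. Mucoid cells that clump or sediment slowly could smear, but this would have to misplace roughly a third of the biomass or more in every run. That is less likely if you see distinct bands, and re-spinning a recovered fraction would distinguish the two.

Capsule mutants could also arise during growth, but they would need to reach about 30% in each of two additional layers, in similar proportions, from three separate colonies. That is implausible after one overnight culture. The commonest mutants also lose capsule and would sink with your capsule-free controls.

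You could conclude that the first strain is reproducibly heterogeneous in buoyant density, most likely through non-genetic variation in capsule. The second is homogeneous at this gradient's resolution, although variation within one step, especially at the very top, would be hidden. Capsule staining of the fractions would confirm the cause, and regrowing each to recover the original split would demonstrate reversibility.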